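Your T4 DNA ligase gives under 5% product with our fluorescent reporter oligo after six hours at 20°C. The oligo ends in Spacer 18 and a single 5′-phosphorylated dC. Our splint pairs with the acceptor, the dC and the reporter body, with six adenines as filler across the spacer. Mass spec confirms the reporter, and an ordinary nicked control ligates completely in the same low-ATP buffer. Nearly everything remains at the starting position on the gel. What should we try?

I'd change the splint first, replacing the six adenines with two thymidines. Your control shows that the enzyme and buffer work, and the likeliest problem is that the adenines stack into a stiff segment that holds the junction beyond the dC's reach. Spacer 18 typically spans about 19 Å, which matches two bases, whereas six stacked bases span about 29 Å. That picture is inferred from geometry, but thymidines are more forgiving of extra length, probably because they can loop out. Order versions with two and three thymidines, keeping a G opposite the dC and the arms unchanged. Don't remove the filler altogether, since that also ligates poorly.

Anneal 3.3 µM reporter with 1.25 equivalents each of splint and acceptor, cool, and add ligase to 4 µM, so that it needn't turn over. Include your current splint for comparison, and sample at one hour, six hours and overnight at 20°C.

The second possibility is that the reaction stalls after adenylation of the reporter. That intermediate runs only about one nucleotide slower and could be hiding in your starting band. Run a long 15 to 20% denaturing gel beside untreated reporter, or look for an extra 329 Da by mass spec. If it accumulates, keep ATP around 10 to 33 µM, because recharged ligase cannot seal it. If it is absent, the block is earlier, as expected from the adenine filler, and lowering ATP further is unlikely to help. While the splints are on order, try more ligase overnight with 10% PEG 8000, though expect only a modest gain.

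Poor annealing is less likely, and a native gel will show whether all three strands assemble. If they don't, lengthen the arms to 15 to 20 bases. Also confirm that the acceptor has a free 3′ hydroxyl, if it differs from the one in your control, and that the reporter's measured mass includes the phosphate.

If no splint gives useful yield, remake the reporter with six to ten pairing nucleotides between the phosphate and the spacer. If that junction must stay short and needn't be natural DNA, use azide and DBCO coupling instead.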